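Seeing a strong calcium signal from an "uncoupled" adrenaline receptor, a hasty reader might decide that the mutation is harmless. In fact, little of the mutant reaches the cell surface. Heavy expression and amplification inside the cell probably make that little go a long way.

An enzyme can similarly seem to consume several sugar isomers when it accepts only one. The interconverting enzyme used to prepare them has been filtered out, but traces probably remain and replenish the true substrate. Each mistake takes a reduced activity for an absent one.

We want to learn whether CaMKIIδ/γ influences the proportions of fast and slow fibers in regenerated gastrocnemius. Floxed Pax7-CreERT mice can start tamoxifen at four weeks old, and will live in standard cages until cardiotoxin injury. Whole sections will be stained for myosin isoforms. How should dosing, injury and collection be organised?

Gene deletion, like the mutation or the filter, promises more than it may deliver. The survivor here is previously made CaMKII, which preliminary evidence suggests can stay in quiescent satellite cells for at least three months. Existing fibers also retain working genes. Fiber type could therefore look independent of a kinase that was present during repair.

Waiting will not reliably give a knockout, and living cells cannot be refiltered. A full round of regeneration should instead dilute the protein and supply fibers with knockout nuclei.

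1. Give every genotype tamoxifen for six consecutive days, then weekly until week 8.
2. Inject cardiotoxin at week 8 and allow eight weeks of repair.
3. In a separate injured cohort, confirm protein loss by western blot of myoblasts, and record baseline fiber types.
4. Once loss is confirmed, reinjure the same muscle in the remaining mice.
5. Score fiber types after this second repair, allowing time for adult myosins to appear.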